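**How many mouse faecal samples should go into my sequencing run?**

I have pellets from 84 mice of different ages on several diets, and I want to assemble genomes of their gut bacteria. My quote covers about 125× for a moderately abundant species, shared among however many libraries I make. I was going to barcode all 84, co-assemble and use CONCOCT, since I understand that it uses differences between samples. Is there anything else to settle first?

Choose your binner and library count together, based on depth per mouse. Yours would be about 1.5×. CONCOCT fits Gaussians to log coverages after adding pseudocounts, and near zero those values are badly distorted, particularly for short contigs and rare species.

For CONCOCT, begin with 10–20 dissimilar mice at roughly 6–12×. That range is only a starting point, and you could miss organisms confined to omitted animals. Co-assemble, but preserve each mouse's coverage, because pooling discards the differences that separate genomes.

For all 84, use a multinomial mixture such as MetaGen, which benefits from extra samples:

1. For contigs over about 1 kb, tabulate x_ij, the reads on contig i from mouse j.
2. Model each row as multinomial given its total, which cancels biases shared across samples. Genome k has weight π_k and sample proportions a_kj summing to one.
3. Seed K groups by hierarchical clustering, with cosine distance, of the 10–30% of contigs with the most reads.
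4. Compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space. Update π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing each. Iterate to convergence, then give each contig its likeliest group.
5. Repeat across K and minimize BIC = −2 log L + K(P+1) log N, with likelihood L, P samples and N contigs.

This works best with ten or more samples. It struggles with genomes whose abundances move proportionally, and it only partly resolves strains.

The trade-off rests on developers' simulations with older software, and results elsewhere are mixed. Newer binners or longer contigs may soften it. Before ordering, simulate a similar community at 125× divided among 5, 10, 20, 40 and 84 samples, and compare your candidate binners by precision, recall and adjusted Rand index. On the real bins, assess completeness and contamination with single-copy genes, and check taxonomy against available references.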